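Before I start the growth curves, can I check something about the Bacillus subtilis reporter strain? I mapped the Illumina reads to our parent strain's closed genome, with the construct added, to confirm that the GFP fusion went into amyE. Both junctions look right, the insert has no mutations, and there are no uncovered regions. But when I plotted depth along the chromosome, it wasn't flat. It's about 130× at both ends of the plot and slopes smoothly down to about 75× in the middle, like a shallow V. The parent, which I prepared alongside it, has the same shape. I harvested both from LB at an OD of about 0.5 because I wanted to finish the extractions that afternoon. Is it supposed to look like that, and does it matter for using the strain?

Yes, that's normal for cells harvested in exponential growth, and the strain is fine to use.

The reference starts at the replication origin, so both ends of your plot are near the origin and the middle is the terminus. Rapidly growing cells are partway through copying their chromosomes and carry more copies of the DNA near the origin. Your ratio of about 1.7 is unremarkable for LB, and the parent's matching shape shows that the construct isn't responsible. A duplication or deletion would give an abrupt step.

Go ahead with the growth curves, including the parent as your autofluorescence control. Since amyE is near the origin, reporter copy number rises somewhat with growth rate, which is worth remembering if you compare GFP between media or growth phases.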